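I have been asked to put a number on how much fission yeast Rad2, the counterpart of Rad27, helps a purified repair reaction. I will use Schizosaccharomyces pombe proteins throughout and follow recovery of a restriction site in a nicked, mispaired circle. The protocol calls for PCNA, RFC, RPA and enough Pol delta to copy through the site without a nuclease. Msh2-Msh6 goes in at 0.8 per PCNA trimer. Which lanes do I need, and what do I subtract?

The usual approach would be to subtract the polymerase core from the complete reaction, but that assumes Msh2-Msh6 leaves the core's displacement product alone. In budding yeast, a small excess of Msh2-Msh6 over PCNA all but erases that product, perhaps by monopolizing PCNA. Some inhibition remains at around 0.4 per trimer, so my ratio of 0.8 offers no assurance. If the pombe proteins behave similarly, I would subtract too much and shortchange Rad2.

First I will leave out the nuclease and run the core, the core plus Msh2-Msh6, and the core plus Msh2-Msh6 with PCNA raised to several times its level. If product falls in the second tube and recovers in the third, I have suppression in this system too.

Then I will run four reactions at the protocol's PCNA concentration: core, core with Msh2-Msh6, core with Rad2, and core with both. Budding yeast Rad27 works at about 5 pmol per 10 µL, which gives me somewhere to begin a Rad2 titration.

For each lane I will record total cut DNA and mature product separately. Displacement leaves a flap that holds back one fragment while the other runs where it should, so a single total could conceal what Rad2 has changed.

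I must also avoid calling every clean band mismatch repair. Rad27 without Msh2-Msh6 can give flap-free product, sometimes more than the complete reaction gives. In budding yeast, substituting Msh2-Msh6-F337A, which cannot bind mispairs, abolishes repair in the complete Rad27 reaction. Before claiming recognition, I would want to try a corresponding pombe mutant with a verified binding defect.

The three nuclease-free tubes go first. If they show the fall and recovery, my starting estimate for Rad2 will be the complete reaction minus the one with Msh2-Msh6 and no nuclease.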